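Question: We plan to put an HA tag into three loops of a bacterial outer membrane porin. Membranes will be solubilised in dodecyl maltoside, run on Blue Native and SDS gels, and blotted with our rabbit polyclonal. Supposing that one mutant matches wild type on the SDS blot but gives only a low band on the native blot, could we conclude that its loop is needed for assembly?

Best answer: You would be comparing differently packed forms of a protein by how well something sticks to them. Whenever packing or modification hides binding sites, the affected form looks rarer than it is. Neuroscientists meet this when routine fixation leaves neurons unstained for nitric oxide synthase that they do contain, probably because the antibody's sites are masked.

Your insertion could disrupt a dominant epitope, and adjacent subunits could cover others, leaving you to call a dispensable loop essential. The SDS blot can't exclude this, since it takes the complex apart.

So no. Even a polyclonal can show a mutant's small species clearly and miss its full-size complex, whether through masking or low abundance, and anti-HA may miss it as well. Run duplicate native blots from one extract, one for each antibody, with untagged wild type and a null. Titrate both on native blots, where you may need far more antibody. Then test function by complementation and in planar bilayers, looking for wild-type conductance among at least 100 insertion events across three membranes. Claim impaired assembly or stability only if both probes find just smaller forms and function changes accordingly.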